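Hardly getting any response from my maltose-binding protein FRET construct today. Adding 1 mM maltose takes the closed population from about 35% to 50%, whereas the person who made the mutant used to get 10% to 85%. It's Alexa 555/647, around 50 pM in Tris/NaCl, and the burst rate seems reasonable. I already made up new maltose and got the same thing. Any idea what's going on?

Most likely much of your protein is no longer functional. You've lost range at both ends, and a swing of 15 points instead of 75 suggests only about a fifth is responding. Thaw another aliquot, spin it for 10 minutes at top speed, and dilute it just before measuring into fresh buffer with 0.01% Tween 20, using low-binding tubes and a passivated chamber. Record with and without maltose.

The next possibility is that the states are being blurred or misassigned. Compare your peak positions with the original data, run one of the maker's old files through your analysis, and gate on stoichiometry if you have alternating excitation. Alexa 647 bleaching or blinking makes closed molecules look open, so try halving the laser power and adding 1 mM Trolox.

Leftover maltose from purification or a reused chamber could explain the high baseline, but not the 50% ceiling. A new chamber and clean buffer will test that. More maltose shouldn't help, since the normal Kd is around 1 µM, unless this is a weak-binding mutant.

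If a second aliquot is equally poor, test the unlabeled protein on amylose resin. Good binding points to labeling or subsequent storage, so relabel, capture the functional protein on amylose, and dialyze out the maltose thoroughly. Poor binding means it's time for a new prep.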